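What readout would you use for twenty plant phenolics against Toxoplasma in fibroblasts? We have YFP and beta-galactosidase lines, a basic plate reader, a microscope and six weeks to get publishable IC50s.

I'd use the beta-galactosidase line with CPRG. It needs only absorbance, and reading at 570 nm avoids most of the colour and fluorescence of phenolics.

1. Grow fibroblasts to confluence in 96-well plates and change to phenol red-free medium.
2. In week one, try 500 to 5,000 tachyzoites per well and choose an inoculum still in the linear range at 72 hours.
3. Test eight twofold dilutions from 100 µM in triplicate, keeping DMSO constant at 0.5% or less. Include vehicle, uninfected wells and a pyrimethamine curve.
4. At 72 hours, add CPRG to about 100 µM with 0.1% Triton X-100, incubate at 37°C and read before the vehicle wells plateau.
5. Run matching uninfected plates for toxicity, washing before adding resazurin, because phenolics can reduce viability dyes directly, especially MTT.
6. Complete three independent runs in weeks two to four, then fit four-parameter curves and report IC50s with confidence intervals and selectivity indices.

Some phenolics brown in medium or inhibit the enzyme, so include compound-only blanks and add each hit to untreated parasite lysate with CPRG. Use the last fortnight for repeats and to confirm the best hits by counting parasites per vacuole at 24 hours.

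YFP is better for daily growth curves, but only if your reader has sensitive fluorescence detection. Flavonol aglycones such as fisetin or galangin can fluoresce green in cells even after washing and could mask inhibition, so use YFP only at doses where treated, uninfected fibroblasts read no higher than with vehicle.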